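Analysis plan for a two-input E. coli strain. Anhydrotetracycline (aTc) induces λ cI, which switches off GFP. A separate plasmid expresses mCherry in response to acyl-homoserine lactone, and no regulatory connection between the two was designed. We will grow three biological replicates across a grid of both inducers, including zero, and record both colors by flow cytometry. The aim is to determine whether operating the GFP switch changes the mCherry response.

Predictions will follow cI abundance. With aTc, cI is high and GFP is off, so we provisionally expect lower mCherry, although burden from GFP alone predicts higher. At a fixed, inducing lactone dose, we will divide background-corrected median mCherry without aTc by that with aTc. A ratio above one suggests repressor-associated suppression, below one suggests burden, and near one may mean independence or cancellation. Because evidence for suppression is limited, we will repeat with aTc driving GFP directly. Losing the dependence would implicate the inverter, though this control does not match burden.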